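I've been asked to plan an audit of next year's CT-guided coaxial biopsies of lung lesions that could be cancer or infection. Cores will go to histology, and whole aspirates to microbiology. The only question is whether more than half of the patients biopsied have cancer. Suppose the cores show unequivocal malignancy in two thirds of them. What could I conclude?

I notice that only one of two available specimens gets examined for tumour. When methods fail in different patients, leaving out even the weaker one lowers the count. That applies to lung biopsy, where a formalin cell block from the aspirate picks up some cancers that cores miss. My tally may well be short.

For that to mislead me, though, the overlooked cases would have to be able to move the answer across the line. They can't. A positive cell block would add a patient, and a negative one wouldn't cancel a malignant core. Two thirds is already above half.

So the audit needs no extra specimen. I'd count the malignant core reports, divide by all patients biopsied, and answer yes: at least two thirds have cancer.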